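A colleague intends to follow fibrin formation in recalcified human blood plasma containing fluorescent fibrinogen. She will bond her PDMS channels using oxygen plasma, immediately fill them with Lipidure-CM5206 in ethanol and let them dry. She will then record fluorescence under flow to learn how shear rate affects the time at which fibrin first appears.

The plan assumes that adding the polymer guarantees a blocked wall. In PDMS channels carrying culture medium, a coating applied from ethanol can leave albumin adsorbing, as it does without treatment. Applying it from ethanol/chloroform reduces adsorption, with an effect that outlasts several rounds of fixation, ethanol washing and heat sterilisation.

Her system differs in both surface and sample. Freshly oxidised PDMS may take the coating differently from either solvent, and albumin's behaviour need not predict fibrinogen's. Adsorbed fibrinogen could be mistaken for early fibrin, so her priority is to confirm blocking in her own channels.

1. Bond three devices, keeping the delay after oxidation the same as in the planned experiment.
2. Leave one uncoated and coat one from ethanol. Coat the third with 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) absolute ethanol/chloroform. Chloroform is toxic and makes PDMS swell, so use a fume hood and first try a quick exposure on a spare, looking for deformation or peeling.
3. Dry all three thoroughly, then clean and sterilise them as she would for a real run.
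4. Perfuse medium containing 0.23 mg/mL FITC-BSA for 3 h, rinse with water and image without changing the settings.
5. Retain ethanol only if that channel matches the dimness of the mixed-solvent channel and is plainly darker than the uncoated one. If it is brighter than the mixed-solvent channel, use the mixture. If neither coating improves on the control, she has not demonstrated blocking and should revisit the preparation.
6. In fresh channels with the chosen coating, perfuse anticoagulated plasma with her labelled fibrinogen, then rinse and image. This shows the wall signal to expect without clotting.

She should make ethanol/chloroform her default and begin the shear series once the coating has passed these checks.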